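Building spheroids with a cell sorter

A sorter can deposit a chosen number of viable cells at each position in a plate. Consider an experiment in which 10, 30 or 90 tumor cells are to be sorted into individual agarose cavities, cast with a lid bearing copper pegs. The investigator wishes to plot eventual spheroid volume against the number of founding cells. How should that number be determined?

Precise delivery fixes how many cells enter a cavity, but some may never join the aggregate. In agarose cast on copper, between about a tenth and a half can come to rest on the sidewalls, where most remain for days. The sorter setting is therefore an upper limit on the founding population.

Delivery is first verified by counting test deposits. About five spare cavities are then seeded and examined at every focal depth from lip to floor, after approximately two hours and again the following day. Viewing only the plane of the spheroid overlooks the cells above it. The calculation is:

Founding cells = cells delivered − cells outside the aggregate

Both seeded and founding numbers are reported, together with the time of observation. The loss must be measured locally, as the general range is not a correction factor.

Where essentially no cells lie outside, the delivered count and the existing cavities can be retained. Elsewhere, plot volume against the subtracted count, and if losses are large and lasting, test air-formed wells alongside the molded ones.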